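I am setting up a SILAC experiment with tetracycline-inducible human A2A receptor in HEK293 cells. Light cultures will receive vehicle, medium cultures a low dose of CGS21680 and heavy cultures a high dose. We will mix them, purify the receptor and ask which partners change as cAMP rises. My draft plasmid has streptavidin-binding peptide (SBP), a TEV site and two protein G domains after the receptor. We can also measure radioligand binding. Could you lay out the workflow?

Change the plasmid before you label any cells. On the A2A C-terminus, this cassette weakens agonist potency around twentyfold, so your low dose could look almost like vehicle. Antagonist affinity stays normal, and isotope ratios cannot correct a defect shared by all three channels. Hindered Gs coupling is the likely explanation, though it is unproven.

1. After the inducible promoter, place a Kozak sequence and start codon, two protein G domains, the TEV site, SBP and full-length receptor with its native stop codon. The N-terminus accepts this cassette even though it is short and has no signal peptide.
2. Pick about three stable clones, plus untagged controls. Determine Kd and Bmax by antagonist saturation binding, and adjust induction until expression is similar. Excess receptor can disguise poor coupling.
3. At that induction level, measure complete CGS21680 curves for cAMP. Proceed if EC50(tagged)/EC50(untagged) is close to one, given the spread between clones, and the maxima agree. Choose your low and high doses from these curves.
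4. Label, induce and stimulate the cultures, then mix equal amounts and prepare membranes. Solubilise in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 4:1 to 8:1. Clarify and dilute to 0.1–0.2%.
5. Bind to IgG, cleave with TEV, bind the released receptor to streptavidin and elute with biotin. Take untransfected cells through the same steps to identify background.
6. Normalise each partner's isotope ratios to the receptor's, and swap labels in a replicate.
7. Measure the fraction of receptor at the surface. Some purified material will be immature receptor from the endoplasmic reticulum, bringing chaperones with it.

Support for this placement is limited to human A2A in HEK293 cells, so repeat the functional comparison if you change species or host. If your conclusions involve internalisation or receptor modifications, check those separately.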